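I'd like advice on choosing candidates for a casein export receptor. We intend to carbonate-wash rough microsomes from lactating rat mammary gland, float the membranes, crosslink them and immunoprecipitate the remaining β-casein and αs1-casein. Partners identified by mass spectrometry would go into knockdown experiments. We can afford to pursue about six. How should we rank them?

Your ranking depends on the bait being membrane-bound, and carbonate won't ensure that. It leaves a little luminal β-casein in these microsomes, and flotation can carry that along. You could spend your knockdowns on the neighbours of leftover cargo.

Replace that wash with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Allow 250 µl for every 100 µg of protein and 30 minutes at 4°C, with protease inhibitors. Spin an hour at 110,000 g, wash, and float through sucrose. Against unpermeabilised microsomes, confirm that calnexin floats and that β-casein has left along with protein disulfide isomerase.

Expect little or no β-casein to remain. Some αs1-casein will still float and is likely bound, making it your better bait. Hold Tween 20 at the stated level, since stronger re-extraction dislodges some of it.

Crosslink the verified membranes, pull down αs1-casein and pursue the six transmembrane partners most reproducibly enriched over a control antibody.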